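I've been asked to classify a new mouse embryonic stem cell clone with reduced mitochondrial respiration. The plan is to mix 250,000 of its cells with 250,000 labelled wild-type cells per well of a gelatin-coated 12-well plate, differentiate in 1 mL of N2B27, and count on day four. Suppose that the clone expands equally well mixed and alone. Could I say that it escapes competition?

I would be inferring an inability from one feeding condition, with half a million cells drawing on a millilitre. Cells short of a single ingredient can fail to do something well within their powers. Malassezia yeast can look like a feeble pigment producer on Tween 80 agar, possibly for want of sulfur, and then brown on another medium.

My equivalent of the pale colony would be a well without killing. I wouldn't have guessed that starvation favours the weaker cell, but known losers survive through ATF4, a stress effector induced by amino acid shortage. Their elimination requires proline to repress it. Crowding probably drains the proline, so I could label an ordinary loser resistant.

Killing tends to be strongest at low density, though the evidence across labs is mixed and I need my own check. I'll seed 20,000, 40,000 and 80,000 of each genotype beside the planned wells, match monocultures by total density, and include a known loser. I'll replace medium containing 0.2 mM proline daily, without extra, since excess kills wild-type cells too. I'll claim escape only if the clone persists where the known loser is eliminated and monocultures are healthy.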